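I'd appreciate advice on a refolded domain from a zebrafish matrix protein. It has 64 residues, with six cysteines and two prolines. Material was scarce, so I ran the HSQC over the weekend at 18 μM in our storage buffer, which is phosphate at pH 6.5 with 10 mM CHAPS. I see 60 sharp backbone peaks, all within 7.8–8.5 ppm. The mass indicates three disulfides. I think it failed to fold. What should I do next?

A hasty report would take three disulfides as proof of successful refolding, but the mass cannot tell you which cysteines are paired. Your reading of the spectrum is the sound one.

Folded domains can pass for disordered ones when they aggregate, typically in concentrated samples, and their core peaks disappear. Your spectrum was already recorded dilute and in CHAPS, the conditions used to expose that problem, and it contains 60 sharp peaks out of an expected 61. You can go straight to troubleshooting the fold.

Begin with analytical reverse-phase HPLC to look for disulfide isomers. Then map the linkages by digesting unreduced protein at mildly acidic pH and analyzing the peptides by mass spectrometry. If the pairing is scrambled, refold at low protein concentration with several ratios of reduced to oxidized glutathione, which lets incorrect bonds exchange. Purify the main species and look for dispersion in a fresh HSQC.

If the peaks remain clustered, check whether related domains need calcium or another cofactor, and whether your boundaries omit conserved residues.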